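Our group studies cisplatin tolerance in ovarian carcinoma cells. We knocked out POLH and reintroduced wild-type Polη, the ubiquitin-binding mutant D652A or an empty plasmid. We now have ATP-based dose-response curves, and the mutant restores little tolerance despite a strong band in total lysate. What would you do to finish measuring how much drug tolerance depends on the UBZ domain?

In UV rescue experiments, UBZ point mutants can be depleted from chromatin and perform much worse than a truncation missing the whole domain. Whether this carries over to cisplatin needs testing.

Run nuclear-targeted residues 1–511 beside D652A, with a full-length PIP2 mutant controlling for the lost PCNA contact. Blot chromatin fractions with and without drug. Should D652A load poorly and protect less than the truncation, its additional sensitivity cannot be assigned to ubiquitin binding, so use the difference between the truncation and the PIP2 control. Then mutate the remaining PIP boxes in both to check for compensation.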